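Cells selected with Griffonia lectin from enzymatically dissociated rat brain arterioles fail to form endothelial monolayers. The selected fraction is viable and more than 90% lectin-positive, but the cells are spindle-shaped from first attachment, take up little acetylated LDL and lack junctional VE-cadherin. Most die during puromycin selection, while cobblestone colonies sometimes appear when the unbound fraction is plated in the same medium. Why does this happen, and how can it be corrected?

The lectin is most likely selecting smooth muscle cells and leaving the endothelium in the unbound fraction. Although it marks endothelium in mouse brain, Griffonia lectin can label smooth muscle and spare CD31-positive cells in rat brain arterioles dissociated with Liberase TM and trypsin, so 90% lectin positivity does not establish endothelial identity. Brain endothelium normally survives puromycin through P-glycoprotein efflux, whereas mural cells die. It can look elongated, but the poor LDL uptake and absent VE-cadherin argue against it here, and the cobblestone colonies show that the medium is adequate.

This binding pattern may not hold in every lab or with other enzymes, so co-stain a fresh digest with lectin and CD31, looking for two separate populations. Then stain both fractions within hours of isolation for CD31, alpha smooth muscle actin or Myh11, and CD11b. Actin-rich, CD31-negative bound cells would settle it. CD11b checks for lectin-binding macrophages, although these usually take up acetylated LDL avidly. Early staining also excludes dedifferentiation in culture.

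Replace the lectin with rat-reactive CD31 selection, such as clone TLD-3A12, after checking that the epitope survives digestion. Plate densely on collagen IV and fibronectin, apply 3 to 4 µg/ml puromycin for the first two to three days, and verify junctional VE-cadherin and claudin-5 at confluence.

If yields are poor, plate lightly digested vessel fragments directly and let puromycin do the selection, since fragments establish better than single cells. Meanwhile, keep the unbound fraction, as its colonies are probably the cells you wanted.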